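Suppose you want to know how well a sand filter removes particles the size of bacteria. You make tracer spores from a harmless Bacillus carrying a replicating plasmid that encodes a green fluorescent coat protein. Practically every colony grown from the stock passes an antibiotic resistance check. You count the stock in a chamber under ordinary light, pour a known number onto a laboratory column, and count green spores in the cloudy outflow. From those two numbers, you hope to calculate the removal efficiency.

Before dividing, ask how many spores were green going in. You counted everything at the inlet and only fluorescent spores at the outlet, so any dark spore that passed through will be credited to the filter.

The resistance check cannot answer this. It shows that viable spores carried the marker, whereas glowing requires the mother cell to make the fusion and the protein to mature, assemble and remain attached. With a plasmid, many spores can be dark even when retention exceeds 99%.

So go back to the stock. Mark a few hundred spores in brightfield, then check each for fluorescence against an untagged control. Call the positive fraction p. Provided the label survives passage and both kinds of spore travel alike, removal equals 1 − green spores out / (p × total spores in).

Better still, build your tracer with one chromosomal copy of the fusion. Expect weaker fluorescence, but labeling above roughly 90%. Our knowledge here rests on exosporium proteins in a single species, so measure p for every stock you make.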